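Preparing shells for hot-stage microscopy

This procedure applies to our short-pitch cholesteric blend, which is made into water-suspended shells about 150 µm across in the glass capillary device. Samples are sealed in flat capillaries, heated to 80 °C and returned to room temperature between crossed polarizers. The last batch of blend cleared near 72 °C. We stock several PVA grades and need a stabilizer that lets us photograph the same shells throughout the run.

1. Measure the clearing onset of the current blend. Whether the run crosses it determines the grade.
2. For the 80 °C run, select PVA that is at least 98% hydrolyzed. The customary 87–89% grade is more surface-active, but at 5 wt% its shells tend to rupture seconds after cooling out of the isotropic phase. Longer chains do not rescue them.
3. Dissolve 5 wt% at 90–95 °C, since these grades dissolve poorly in cooler water. Use the solution inside and outside, because both interfaces need protection.
4. Choose 99+% (85–124 kg/mol) for tangential anchoring right up to clearing. The 98% grade (13–23 kg/mol) permits a few focal conic domains on the thin side.
5. Photograph uniform textures before clearing, because survivors return with a persistent, irregular fan texture.
6. Cycle an aliquot first, approaching clearing at 0.3 K/min and counting shells before and after. This guidance rests on qualitative evidence from one family of mixtures.
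7. Start recording before cooling, as failure is quick. Isolated bright islands warn of rupture. If shells break, increase hydrolysis before changing the ramp.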